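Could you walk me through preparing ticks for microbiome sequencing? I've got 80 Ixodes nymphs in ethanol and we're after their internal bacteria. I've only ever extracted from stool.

Bleach the outside, crush each nymph individually and use a tissue DNA kit. Unlike stool, nymphs yield very little bacterial DNA, so work in a clean hood with fresh reagents, away from faecal samples. Practise on a few spares first.

Record species and engorgement, then immerse each tick in 1% sodium hypochlorite for 30 to 60 seconds and rinse three times in DNA-free water. Ethanol alone leaves surface DNA behind. Dry the tick, then quarter it with a sterile blade or beat it frozen with steel beads, because intact cuticle blocks lysis.

With DNeasy Blood and Tissue, digest overnight at 56 °C in 180 µl ATL plus 20 µl proteinase K, and elute in 30 to 50 µl. Add a lysozyme step beforehand if Gram-positives matter. Low Qubit readings are normal, so confirm extraction with a tick gene PCR. If yields are inadequate, switch to QIAamp Micro, and pool only if you can give up individual prevalence.

Randomise the ticks across batches, each with an extraction blank, and include final rinses and a diluted mock community. Amplify 16S V4 for about 35 cycles, aim for 30,000 to 50,000 reads each, and screen against the blanks with decontam.

Expect Midichloria in I. ricinus or Rickettsia in I. scapularis to dominate many samples. Low diversity is often real.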